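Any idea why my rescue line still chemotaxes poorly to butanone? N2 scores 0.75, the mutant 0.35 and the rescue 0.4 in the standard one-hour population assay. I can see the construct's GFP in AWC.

If the rescue is an extrachromosomal array, my best bet is that many of the worms you score lack it, either entirely or in the cell that matters. Butanone is sensed mainly by AWC-ON, so an animal with GFP in only one AWC may not be rescued.

Repeat the assay and count under fluorescence, calculating separate indices for array-positive worms and their negative siblings on the same plate. If the positives approach N2, the construct works. If they are intermediate, test animals selected for GFP in both AWCs, or integrate the array.

If the positives are no better, or the line is already integrated, consider dose and construct function next. Overexpression can itself impair chemotaxis, which you can test by crossing the transgene into N2. If that lowers the index, reinject at around 1 to 10 ng/µl and test three independent lines. GFP also doesn't prove that the protein works, so sequence the construct, check the isoform and try an untagged version if it is a fusion.

The fallback is a genomic fragment or fosmid with the native regulatory regions. Rescue with that would suggest your construct is faulty or misses the required cells or stage. If it also fails, outcross the mutant and test a second allele, because the defect may come from a background mutation.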